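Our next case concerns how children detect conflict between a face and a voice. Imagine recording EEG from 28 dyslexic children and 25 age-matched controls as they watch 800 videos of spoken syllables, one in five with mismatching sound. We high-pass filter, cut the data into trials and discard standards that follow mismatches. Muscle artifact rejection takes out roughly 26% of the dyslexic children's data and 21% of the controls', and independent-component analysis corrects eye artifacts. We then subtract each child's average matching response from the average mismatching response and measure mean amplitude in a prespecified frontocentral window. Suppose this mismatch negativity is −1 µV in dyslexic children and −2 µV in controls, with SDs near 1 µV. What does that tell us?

We notice first that the dyslexic children lost more data, which makes their averages a little noisier. Of 160 mismatching trials, we keep about 118 per dyslexic child and 126 per control. Because noise in an average falls with the square root of trial number, that means only about 3% more noise. Trial counts can bias phase coherence or peak amplitude, but we measured mean amplitude in a fixed window, where random noise is equally likely to push the value up or down. The unequal rejection therefore cannot account for a halved response.

We can take the comparison at face value. The groups differ by 1 µV, about one standard deviation, with a standard error near 0.28 µV. That gives a t of roughly 3.6, a p value below 0.001 and a 95% confidence interval of about 0.45 to 1.55 µV. Both groups register the mismatch, but the dyslexic children's response is, on average, about half as large, with considerable overlap between individual children.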